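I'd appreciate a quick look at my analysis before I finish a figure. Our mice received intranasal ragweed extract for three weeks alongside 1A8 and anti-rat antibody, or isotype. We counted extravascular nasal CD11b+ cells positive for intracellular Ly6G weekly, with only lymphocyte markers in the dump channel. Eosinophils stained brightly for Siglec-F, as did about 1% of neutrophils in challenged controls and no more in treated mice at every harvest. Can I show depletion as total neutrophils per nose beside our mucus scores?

Yes, totals will serve here. They become misleading when Siglec-F+ cells make up a substantial share of nasal neutrophils, because extended treatment can clear those cells more consistently than the rest. That finding has limited support and varies among labs, so it needs checking in each model. Your staining has already supplied the check. At about 1% of control neutrophils, even their complete loss would account for only one percentage point of depletion. The bright eosinophils show that the stain worked, and your dump channel would not have removed the cells.

Plot the absolute neutrophil count for every mouse, grouped by treatment and week. Express depletion as 100 × (1 − mean count with 1A8 / mean count in that week's isotype group), and give its confidence interval. State in the legend that Ly6G was stained intracellularly, so readers know that masked cells were counted.

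Then read the mucus scores against how far the total fell and how long it stayed down.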